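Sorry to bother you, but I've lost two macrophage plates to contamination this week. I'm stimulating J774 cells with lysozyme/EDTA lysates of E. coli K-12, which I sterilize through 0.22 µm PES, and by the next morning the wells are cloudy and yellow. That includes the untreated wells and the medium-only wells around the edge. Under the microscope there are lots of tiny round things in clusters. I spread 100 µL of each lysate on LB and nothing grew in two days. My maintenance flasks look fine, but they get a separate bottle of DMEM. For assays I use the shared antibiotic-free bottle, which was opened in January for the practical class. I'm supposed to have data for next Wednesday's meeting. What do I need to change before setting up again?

The shared DMEM is the likely culprit. Contaminated medium-only wells and clean LB plates point away from your lysates, and the clusters suggest staphylococci.

Take that bottle out of use and tell its other users. Discard the plates, clean the hood, pipettes and incubator, and use fresh medium, serum, PBS, tips and reservoirs. To confirm, incubate a few milliliters of old and new medium overnight at 37 °C.

Your maintenance cells should be fine if they look clean microscopically, but if their medium contains antibiotics, test some without. Set up now alongside those checks, keeping your lysates and including medium-only wells, to leave room for a repeat before Wednesday. If contamination returns, test each remaining assay reagent. Keep your own medium aliquots from now on.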